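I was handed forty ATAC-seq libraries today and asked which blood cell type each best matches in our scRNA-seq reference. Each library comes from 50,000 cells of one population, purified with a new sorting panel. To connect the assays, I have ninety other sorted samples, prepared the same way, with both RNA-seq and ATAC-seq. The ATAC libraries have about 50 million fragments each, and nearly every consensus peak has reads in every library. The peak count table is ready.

An individual cell yields no reads at most peaks. That is the likely reason gene activity scores can beat peaks when labels pass through a paired bridge: pooling by gene suppresses enough sampling noise to repay the loss of distal enhancers. If my rows were single nuclei, I would start there.

But each row here represents 50,000 cells, and the table is almost fully populated in both the paired samples and the unknowns. I have no sparsity to relieve, and collapsing to genes would discard well-measured enhancers that distinguish blood lineages. I will use the peaks as supplied.

I will convert both ATAC sets to log counts per million over the same peaks and normalize the two RNA sets comparably. Next I will fit partial least squares from reference expression to labels coded +1 and −1, and use it to score the ninety paired samples. A second model will predict those continuous scores from peaks, with components chosen by cross-validation. Each unknown gets its top-scoring type, which I will check against its sorting markers.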